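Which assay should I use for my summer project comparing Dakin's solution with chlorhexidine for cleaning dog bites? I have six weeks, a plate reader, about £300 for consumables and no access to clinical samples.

Use a suspension time-kill assay with colony counts, with and without serum. Bite cleaning involves brief contact in a dirty wound, which an overnight MIC doesn't capture.

1. Borrow Staphylococcus aureus and Pasteurella canis or multocida, with containment level 2 approval. Grow Pasteurella on blood agar.
2. Spend the first fortnight practising counts and confirming that your neutraliser stops both agents without harming the bacteria. Dey-Engley broth is a good start.
3. Mix 100 µL of bacteria at about 10^8 CFU/mL with 100 µL of water or horse serum. Add 800 µL of 0.05% chlorhexidine or fresh half-strength Dakin's (0.25% hypochlorite), using water as the control.
4. At one and five minutes, transfer 100 µL into 900 µL of neutraliser and leave for five minutes.
5. Dilute in a 96-well plate and plate 10 µL spots to save agar. Calculate log reductions from three separate days.

Agar, serum and neutraliser should roughly fit your budget if the lab supplies plastics. Dilute chlorhexidine in water, since saline can precipitate it.

If plating becomes the bottleneck, screen concentrations by following regrowth of neutralised samples in the plate reader, though injured cells make that only semi-quantitative. With a spare week, try punctured pork skin, which better represents irrigating tissue.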